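A mass spectrometrist would expect that removing sodium from plasma shrinks the signals of sodium-bound amino acids. For polar ones emerging after the sodium peak, those signals can grow instead, probably because the excess sodium was hindering ion formation.

A sequencing technician would expect more DNA extract to give a better nanopore library. But some elution buffers reportedly inhibit library preparation, so a smaller volume can work better. Both measurements can be held back by another ingredient of the sample.

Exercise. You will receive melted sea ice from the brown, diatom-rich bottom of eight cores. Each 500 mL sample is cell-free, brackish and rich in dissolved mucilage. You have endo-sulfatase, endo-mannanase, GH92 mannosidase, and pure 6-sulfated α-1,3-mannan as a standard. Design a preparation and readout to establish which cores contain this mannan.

Solution. The extra ingredient here is the rest of the mucilage, and the sensitive step is digestion. Concentrated diatom exudate can stop these enzymes altogether, possibly through sulfated glycans such as fucans. Suspect the same of ice, where it would make positive cores look negative. Unlike sodium or buffer, large polymers survive dialysis, so desalting alone leaves any negative inconclusive.

Load each melt onto an anion exchanger. Try a 1.35 M NaCl wash and 2.5 M elution, keeping all fractions until acid hydrolysis locates the mannose. Desalt, then digest beside a heat-inactivated control. Because the product is largely mannose-6-sulfate, either measure reducing sugars or add an exo-acting sulfatase before assaying mannose. Test negatives with added standard, which should raise the signal as much as it does in buffer. If it doesn't, purify further.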